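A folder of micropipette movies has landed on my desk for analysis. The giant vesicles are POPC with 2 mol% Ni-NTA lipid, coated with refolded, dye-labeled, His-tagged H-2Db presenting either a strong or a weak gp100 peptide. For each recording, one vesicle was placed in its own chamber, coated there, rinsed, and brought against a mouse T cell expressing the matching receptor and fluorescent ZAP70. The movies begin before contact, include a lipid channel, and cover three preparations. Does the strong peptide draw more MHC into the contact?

My first thought is whether anything besides the cell could create a patch. Refolded, labeled class I protein can bind itself where two coated Ni-NTA vesicles meet. In a crowded well, that produces bright interfaces that are easy to mistake for recognition, and I would need a vesicle-only baseline.

Here, each vesicle was alone from coating onward. It never faced a second coated membrane, so those interfaces could not form. The T cell has its own class I molecules, but I have no grounds to extend an effect between synthetic vesicles to a living membrane. The usual analysis applies, and I can use the movies as they are.

1. I will use the opening frames to confirm that coating brightness is comparable between the two peptides.

2. I will choose one time after first contact and use it for every movie, measuring in a plane through the middle of the contact.

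3. I will outline the contact and a stretch of free rim away from the pipette, then subtract background from both mean intensities.

4. I will calculate enrichment as I(contact) / I(free). Only one membrane carries labeled MHC, so only that membrane belongs in the denominator, and 1 means no accumulation.

5. I will apply the same outlines to the lipid channel. Its ratio should be close to 1, or else folds or focus may be affecting the measurement.

6. I will measure ZAP70 at the contact relative to the cytoplasm in the same frame.

7. I will average each readout by peptide within each preparation and compare the peptides across the three preparations.

If the strong peptide gives greater MHC enrichment and more ZAP70 recruitment, I will report peptide-dependent recognition. Nothing in this design calls for an extra experiment on vesicle pairs or a correction to the ratios.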